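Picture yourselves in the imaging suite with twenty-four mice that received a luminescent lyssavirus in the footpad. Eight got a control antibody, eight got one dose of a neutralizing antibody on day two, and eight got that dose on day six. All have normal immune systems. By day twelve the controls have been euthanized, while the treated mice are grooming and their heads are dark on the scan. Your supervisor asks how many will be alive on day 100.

Your answer should be, "Possibly far fewer than today." A mouse whose disease has been postponed looks just like a protected mouse at this stage, so good health should barely move your forecast. Virus may still be multiplying in that foot. It can surge two to three weeks after treatment, and even immunocompetent animals can die in the third month.

So you actually watch until day 100, and preferably longer. Scan foot, spine and brain repeatedly, treating new brain signal as a warning. Measure antibody half-life, then raise one half to the power of days since dosing divided by half-life. That gives the fraction left.

Draw separate survival curves for the two schedules. Bet on day two, because support for the opposite ordering is weak. Laboratories do disagree, though, so check both timing and relapse in your own hands.

To explain the outcome, add treated mice without adaptive immunity and an equally neutralizing antibody without Fc function. Finally, before anybody says "cured," examine the survivors' brains by quantitative RT-PCR.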